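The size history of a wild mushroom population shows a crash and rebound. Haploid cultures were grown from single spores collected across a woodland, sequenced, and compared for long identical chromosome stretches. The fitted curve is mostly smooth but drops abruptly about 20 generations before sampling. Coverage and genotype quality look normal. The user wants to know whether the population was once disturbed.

**Possible cause.** Spores from one fruiting body are siblings. Segments inherited from an ancestor less than 1.5 generations ago can produce part of an IBDNe dip near generation 20, even with accurate calls.

**What to avoid.** Raising the minimum from 2 to 4 cM leaves siblings' long segments in place and makes older estimates less reliable.

**Diagnosis.** Simulate a smooth history with your sample size, recombination rate and marker density, and record the genealogies. Delete true segments younger than 1.5 generations and any calls overlapping them in the same pair. Fit both sets before and after deletion. If relatives are responsible, expect a much shallower dip.

**Remedy.** Real segments cannot be sorted by age, so score each pair as total shared length divided by map length. Drop one member of each pair above 0.5, then 0.35, then 0.2, refitting each time. Calibrate this unvalidated substitute in simulation, since heavy pruning can inflate recent sizes.

**Limits.** Findings are mixed across labs, so test this for your fungus. Report the overall trend, and call the dip a possible artifact unless outside evidence supports a disturbance.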